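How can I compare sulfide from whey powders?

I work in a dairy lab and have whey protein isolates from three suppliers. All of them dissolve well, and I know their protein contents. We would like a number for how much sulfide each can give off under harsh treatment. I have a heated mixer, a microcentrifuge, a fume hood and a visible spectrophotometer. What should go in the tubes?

Best answer: People commonly heat the protein in NaOH with ascorbate, assuming that a reductant must free the sulfide. Alkali does that unaided, however, and ascorbate strongly suppresses the yield from albumin in NaOH at 80 °C. Skip it and work as follows.

1. Put about 0.5 mg protein in 50 µL. Stay at or below 1.25 mg to avoid overloading.
2. Mix in 100 µL of 0.4 M trisodium phosphate and 50 µL of 0.5 M SDS. NaOH gives less consistent results, while potassium phosphate precipitates the detergent.
3. Add 15 µL of 10% zinc acetate now. If you wait until after heating, expect only about a fifth of the color.
4. Cap and shake for 45 minutes at 95 °C. If your mixer stops at 80 °C, try an hour and run a time course to find the plateau.
5. Spin at 8,000 g for 2.5 minutes, then wash the pellet three times in phosphate-buffered saline.
6. In the hood, add 200 µL water and 50 µL of 70 mM N,N-dimethyl-p-phenylenediamine with 40 mM ferric chloride in 4 M HCl. Recap and allow 30 minutes for methylene blue to form.
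7. For a much lower background, add 50 mg NaCl, 500 µL acetonitrile and 21 µL of 5 M NaOH. Dry down the top layer and dissolve it in 25 mM HCl.
8. Measure at 663 nm against blanks and sulfide standards taken through every step. Nanomoles of sulfide divided by milligrams of protein gives µmol/g.

These conditions rest mainly on albumin, so check that an albumin spike is recovered from your whey. Albumin alone should give roughly 270 µmol/g. Call your result alkali-labile sulfur, since whey's disulfides can contribute. It suits a supplier comparison, but polysulfide content would require an independent technique such as mass spectrometry.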